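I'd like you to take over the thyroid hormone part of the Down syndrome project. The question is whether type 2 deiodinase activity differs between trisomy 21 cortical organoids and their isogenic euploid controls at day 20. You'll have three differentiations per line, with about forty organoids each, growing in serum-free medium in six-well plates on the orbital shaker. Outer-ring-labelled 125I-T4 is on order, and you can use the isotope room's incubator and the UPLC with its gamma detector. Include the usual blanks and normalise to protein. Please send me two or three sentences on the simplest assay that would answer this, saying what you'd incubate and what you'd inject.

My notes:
The least work would be adding tracer to the wells and injecting medium, so I need to see whether that would give a peak. At day 20, ten organoids might contain 0.3 mg of protein. If I guess at 0.1 to 1 fmol per minute per mg, they would convert roughly 4 to 40 fmol in two hours. A 3 mL well at 1 nM T4 holds 3,000 fmol, making that about 1% at best. Overnight incubation would help, but serum-free neural supplements usually contain albumin, which binds most of the T4, and any difference between lines could reflect transport.

The same tissue homogenised in 100 µL faces only 100 fmol, so conversion becomes several percent or more. With 100,000 cpm per tube, that should be measurable, even though half the converted label leaves as iodide. Forty organoids will cover duplicates and blanks.

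Could another enzyme confuse the result? Type 1 should be scarce in cortex and works poorly at nanomolar T4, so I can leave it aside. Type 3 is a real risk, because immature neural tissue can have enough to consume both my substrate and my product. The UPLC will separate reverse T3, but cannot restore lost T3. Excess unlabelled T3 should occupy type 3 while largely sparing type 2. I am fairly sure of the format, though less sure of the absolute activity.

My reply will read: "I'll incubate homogenate from about ten washed day-20 organoids per 100 µL reaction for two hours at 37°C in phosphate/EDTA buffer with 20 mM DTT, 1 nM 125I-T4 and 1 µM unlabelled T3 to suppress type 3 interference. I'll stop with cold ethanol, spin, and inject the supernatant, diluted in starting mobile phase, onto the UPLC. I'll compare blank-subtracted T3 formation per minute per mg protein across the three differentiations of each line."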